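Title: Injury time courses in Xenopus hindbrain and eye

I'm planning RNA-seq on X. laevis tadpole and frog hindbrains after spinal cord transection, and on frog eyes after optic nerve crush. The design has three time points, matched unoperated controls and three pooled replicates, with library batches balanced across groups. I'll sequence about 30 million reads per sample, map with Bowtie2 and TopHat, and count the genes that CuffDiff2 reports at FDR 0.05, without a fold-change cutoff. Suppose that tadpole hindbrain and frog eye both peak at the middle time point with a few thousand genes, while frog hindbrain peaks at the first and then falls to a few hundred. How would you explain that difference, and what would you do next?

The three tissues differ in a relevant way. Tadpole hindbrain neurons and frog retinal ganglion cells regenerate their axons, whereas frog hindbrain neurons largely fail to after spinal transection. The shared middle peak therefore follows regenerative capacity across both age and tissue.

One concern is that CuffDiff2's normalisation and variance model could shape the curves. Without a fold-change cutoff, many genes lie near the significance threshold, and another method could change the totals and overlaps appreciably. To create this pattern, however, the method would need to distort counts roughly tenfold, at different times in different tissues. With equal replication, similar depth, matched controls and balanced batches, that is unlikely. Ambiguous mapping between the L and S homeologues could likewise misassign individual genes, but it affects injured and control samples alike and should not move a peak.

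A second concern is that bulk tissue reports changes in glia and immune cells as well as in the injured neurons, which are a minority. This contribution could be substantial, but it is still part of the injury response. It limits which cells can be credited with a change while leaving the timing intact.

The likeliest explanation is biological. The two regenerating systems mount a sustained programme that peaks during axon regrowth, while frog hindbrain mounts an early wound and stress response that subsides without progressing to growth. The next step is to identify genes changing in the same direction in tadpole hindbrain and frog eye at the middle time point, but not in frog hindbrain, comparing effect sizes as well as significance. These should be examined for shared functions and contrasted with the early genes peculiar to frog hindbrain. Leading candidates can then be localised by in situ hybridisation with retrograde labelling, and tested by knockdown with axon regrowth as the readout.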